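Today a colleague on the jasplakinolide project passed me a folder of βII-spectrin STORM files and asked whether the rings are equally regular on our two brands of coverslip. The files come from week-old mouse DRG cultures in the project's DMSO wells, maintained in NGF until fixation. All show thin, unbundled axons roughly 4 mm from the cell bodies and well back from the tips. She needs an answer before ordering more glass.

I would need to score coverage separately if these axons had received 10 µM jasplakinolide, which can remove spectrin locally while preserving rings elsewhere. These are healthy distal axons from vehicle wells, however, so the ordinary periodicity comparison will do.

I will make axial profiles with 10 nm bins, autocorrelate successive 1,900 nm pieces, and average within each axon. My score is the height of the peak near 190 nm above the trough near 95 nm. Comparing it between brands across cultures will answer her question.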